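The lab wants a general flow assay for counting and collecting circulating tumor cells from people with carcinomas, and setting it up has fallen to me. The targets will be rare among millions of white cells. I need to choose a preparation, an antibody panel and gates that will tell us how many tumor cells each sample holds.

My reflex would be to reject anything with CD45, but some real tumor cells in patient blood carry it. Their share runs from none to most, so I couldn't repair the count afterward with a correction factor. I have to keep them from the start.

That means taking mononuclear cells from 5 mL of blood, blocking Fc receptors and leaving out CD45 depletion. White cells can be flagged instead by CD3, CD14, CD16, CD19, CD20 and CD56 sharing one detector. My first tube gets live, EpCAM-positive cells without that lineage signal. CD45, on another detector, simply tells me which kind each is.

This solves only part of the problem. Some metastatic breast cancers put CD3 or CD14 on the list of markers tumor cells can wear, and pancreatic imaging adds CD16. So a second tube gets EpCAM-positive events with lineage signal. Some will be impostors, and I'll need microscopy, preferably with copy-number comparison against matched leukocytes, before ruling on them.

I'll write both tubes into the standard protocol, with healthy blood as the background control.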